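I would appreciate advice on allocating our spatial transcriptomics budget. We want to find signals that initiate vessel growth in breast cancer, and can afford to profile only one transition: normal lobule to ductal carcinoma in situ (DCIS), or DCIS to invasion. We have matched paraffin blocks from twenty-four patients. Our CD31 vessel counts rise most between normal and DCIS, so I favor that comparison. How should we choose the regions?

Your choice depends on whether that early rise represents additional vessels. Most normal lobular capillaries can carry CD36 without detectable CD31 or von Willebrand factor. Invasive tumors mainly have CD31-positive, CD36-negative vessels, and DCIS has both kinds. A change in staining could therefore pass for the onset of growth. Findings differ among laboratories, so check your blocks before spending the budget.

1. Stain CD36, CD31, and vimentin in separate channels on the same sections. Titrate CD31 on lobular capillaries, where expression may be weak, and derive thresholds from no-primary controls.

2. Have your pathologist outline intralobular, interlobular, DCIS-associated, and invasive stroma. Sample within those outlines regardless of CD31 brightness. Pooling the normal compartments would dilute the capillary-rich lobules.

3. Mask adipocytes by morphology, and use vimentin to help remove CD31-positive plasma cells.

4. In a few cases, confirm that CD36-only structures are vascular. Seek single-file red cells, a sheath on laminin staining, and continuity with CD31-positive vessels.

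5. Count every validated vessel showing either marker once, merging CD36-positive pericytes with it. This is the decisive change. Density becomes (CD36-only + CD31-only + double-positive vessels) / area. Record each class's share as well.

6. At each stage, calculate m, the fraction of vessels that are CD36-only. CD31 alone multiplies the later-to-earlier density ratio by (1 − later m) / (1 − earlier m).

7. Compare both transitions within patients using the combined densities, and see whether their ranking survives plausible threshold changes.

If the early rise remains the larger, profile matched lobular and DCIS stroma as planned. If the main increase moves to invasion, move the budget there. If total density stays level while the classes shift, frame the experiment around changing vessel phenotype. In each case, select regions from the two-marker images so that normal capillary beds are represented.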